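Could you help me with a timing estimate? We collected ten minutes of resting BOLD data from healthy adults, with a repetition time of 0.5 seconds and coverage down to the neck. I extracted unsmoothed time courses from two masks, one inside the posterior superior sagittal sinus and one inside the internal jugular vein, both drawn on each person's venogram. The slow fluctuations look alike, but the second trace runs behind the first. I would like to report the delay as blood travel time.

That reading is reasonable here. It becomes doubtful when both signals come from cortical tissue, where local hemodynamic responses differ by seconds and a simultaneous trigger can resemble a traveling wave. Those delays also appear within network signals, so global signal removal cannot be expected to erase them. Labs disagree on how widely this holds, and anyone comparing cortical regions should check with synchronous stimulation.

Your masks, however, sit inside large veins along one drainage route. Neither contains a capillary bed responding to local activity, and blood really does carry oxygenation changes from the first to the second. Go ahead with ordinary cross-correlation.

1. Filter both traces to 0.01–0.1 Hz and upsample to about 0.2 seconds.
2. Find the shift τ, within about ±6 seconds, that maximizes corr[jugular(t+τ), sinus(t)]. Widen the window if the peak falls at its edge.
3. Keep peaks above about 0.3, checking that cutoff against a null that accounts for autocorrelation.
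4. Confirm that both halves of the scan give similar delays.

Report τ as approximate venous transit time, since tributaries mix in along the way.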